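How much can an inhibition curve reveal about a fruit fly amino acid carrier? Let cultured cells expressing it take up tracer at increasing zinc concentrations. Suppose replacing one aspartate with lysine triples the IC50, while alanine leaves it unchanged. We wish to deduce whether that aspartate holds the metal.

Measure its distance to zinc in any zinc-bound experimental structure, expecting 2–2.5 Å for contact. The need follows from the data. Uptake reflects zinc occupancy and its effect on transport. Even if IC50 tracked binding exactly, tripling would give ΔΔG = RT ln 3, about 0.65 kcal/mol, and that expression contains no distance. Indeed, lysine and cysteine lower potency severalfold at an alanine-tolerant dopamine transporter position that probably lacks contact. Labs' results differ, but assume the fly shift could mislead. Pending that measurement, leave the aspartate unassigned and try alanine at other candidates.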